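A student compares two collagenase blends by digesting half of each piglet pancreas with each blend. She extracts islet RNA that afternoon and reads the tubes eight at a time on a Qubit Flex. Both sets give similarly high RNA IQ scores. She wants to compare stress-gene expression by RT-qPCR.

Question 1. Do the matching scores show that both sets are usable?

They do not. Limited evidence indicates that IQ can stay high in fragmented RNA that amplifies late or not at all.

Question 2. What should she assume?

She should presume severe degradation, probably from acinar RNase. RNA integrity numbers (RIN) around 2 to 3 are typical through the day after isolation.

Question 3. What would clear the samples?

She needs electrophoresis showing similar RIN in both sets, preferably at least 7. IQ could substitute only after validation against RIN and Ct across intact and badly damaged extracts.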